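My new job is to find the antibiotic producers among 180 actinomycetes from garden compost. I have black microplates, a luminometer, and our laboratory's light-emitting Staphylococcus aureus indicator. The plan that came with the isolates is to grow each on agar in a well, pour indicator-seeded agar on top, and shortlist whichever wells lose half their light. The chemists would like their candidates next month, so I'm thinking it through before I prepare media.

A shortlist made that way could include mere competitors, and tightening the cutoff would then throw out potent producers. In agar, the indicator can die in the centre but survive as a glowing rim, apparently because hydrophobic antibiotics spread poorly. The luminometer sums everything, and even 1% of normal light is far above background. The essential change is to add the indicator in broth. Then I can demand darkness.

I'll grow the isolates in triplicate on 100 µL of agar per well for seven days, humidified at 30°C, keeping an indicator-free replica for recovery.

On assay day, I'll subculture overnight indicator 1:100 in LB at 37°C to an OD600 of 0.4, adjust to 5 × 10^7 CFU/mL, dilute 1:100 into nutrient broth, and add 100 µL per well. Each plate needs indicator-only wells, indicator-free blanks, known nonproducers and a known hydrophobic-antibiotic producer. I'll incubate humidified at 30°C and read at 24 hours, then at 48 for slower producers.

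A hit must be at or below the blank mean + 4 × blank SD. Raising that would mostly admit fast-growing nonproducers. The method has had little validation, so I must see it separate my own controls.

For quality, I want Z′ = 1 − 3(indicator SD + blank SD)/(indicator mean − blank mean) above 0.5. I'll also image a plate for rims and distrust borderline hits that don't repeat. Serially diluting the indicator will show how many cells can sit unseen at my threshold, since darkness doesn't prove killing.

Finally, I'll confirm hits by inhibition zones. Where no zone appears, testing extracts in broth can help distinguish competition from poor diffusion. I'll check acidity too, because agar near pH 3 can extinguish the light. The chemists will get an unranked list, with a warning that it misses weak producers.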